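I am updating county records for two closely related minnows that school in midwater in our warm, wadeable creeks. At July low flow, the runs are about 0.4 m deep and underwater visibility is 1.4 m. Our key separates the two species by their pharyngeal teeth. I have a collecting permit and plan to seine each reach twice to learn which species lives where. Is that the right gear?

Best answer: Yes, keep the seine. At your depth and clarity, snorkeling would often detect midwater minnows more readily than a small net, but that only helps when you can identify them underwater. Pharyngeal teeth lie inside the throat, so your records require specimens. Seine with consistent effort on both visits, preserve vouchers as your permit allows, and key them in the lab. Estimate per-visit detection p for each species with an occupancy model. Two independent visits miss an occupied reach with probability (1 − p)², so add visits if that is too high.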